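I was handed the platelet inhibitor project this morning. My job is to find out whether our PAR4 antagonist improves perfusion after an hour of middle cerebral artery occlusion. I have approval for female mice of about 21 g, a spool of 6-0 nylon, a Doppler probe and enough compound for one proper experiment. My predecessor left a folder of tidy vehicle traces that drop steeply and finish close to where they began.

Ordinarily I would blunt the nylon and insert it as it is, but then withdrawal alone can return flow to 80% or more. My compound could work and still look useless.

I need an obstruction that involves platelets and outlasts the filament. Collagen activates platelets, and coating with it should leave roughly two-thirds of baseline flow missing.

I'll heat-blunt, mark and disinfect 20 mm lengths, then dip them repeatedly in fibrillar aggregometry collagen at 1 mg/ml and let them air-dry. My target is about 5 µg apiece, so twenty should gain about 100 µg on the microbalance. I'll keep them dry and leave heparin out.

Support for this is thin, so before spending compound I'll run vehicle mice with coated and plain tips of the same width. I want flow below 20% of baseline during the hour's occlusion, and a lasting shortfall in the coated group through the next hour. That variance will set my group sizes. Perforations and failed occlusions get excluded, but poor reflow stays in because it is my endpoint.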